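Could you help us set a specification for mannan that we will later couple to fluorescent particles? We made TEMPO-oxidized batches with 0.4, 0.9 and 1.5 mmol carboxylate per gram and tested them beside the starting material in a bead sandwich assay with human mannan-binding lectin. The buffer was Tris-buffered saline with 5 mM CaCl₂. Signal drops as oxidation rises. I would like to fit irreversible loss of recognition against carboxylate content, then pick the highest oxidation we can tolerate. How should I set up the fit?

Ordinarily you would fit the curves you have, but that could count a reversible buffer effect as permanent damage. At 5 mM calcium, this lectin can understate binding to carboxylated mannan, even though calcium vastly outnumbers the carboxylates. Raising it to 30 mM or more can restore some, but not all, of the signal.

Before fitting, titrate every batch and the parent at 5, 30 and 100 mM CaCl₂, holding each level through capture, washes and detection. Use twofold dilutions from 100 ng/mL to well below 3 ng/mL, with matching blanks and an excess-EDTA control.

For each batch and buffer, calculate R, the oxidized concentration divided by the parent concentration giving equal unsaturated, blank-corrected signal. Find the lowest calcium level where R has plateaued for all batches, adding levels if needed. Fit those values against carboxylate content, since they represent the loss calcium cannot reverse. No established factor converts your existing data.

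If the particles will work in body fluids, also measure near 1.2 mM free calcium before fixing the specification.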